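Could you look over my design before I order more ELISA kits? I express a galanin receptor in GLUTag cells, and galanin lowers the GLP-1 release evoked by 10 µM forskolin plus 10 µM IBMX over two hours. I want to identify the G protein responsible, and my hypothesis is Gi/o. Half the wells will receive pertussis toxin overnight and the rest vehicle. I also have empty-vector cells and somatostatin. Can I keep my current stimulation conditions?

Yes, keep forskolin/IBMX. That stimulus causes trouble in GLUTag cells when paired with the Gq inhibitor YM-254890, which suppresses the evoked secretion by itself and so can hide a rescue. Those experiments are better started with 300 nM of the phorbol ester PMA. Your inhibitor is pertussis toxin, which spares the forskolin/IBMX response, so the standard design applies.

1. Plate receptor-expressing and empty-vector cells at matched density. Treat them overnight with 100 ng/mL pertussis toxin or vehicle.

2. Wash the cells, then give each group buffer alone, forskolin/IBMX, or forskolin/IBMX plus galanin. Keep the solvent concentration equal throughout.

3. Include forskolin/IBMX plus 1 µM somatostatin under both pretreatments. Somatostatin should inhibit release, and the toxin should relieve that inhibition. This tells you the overnight treatment worked.

4. Collect the medium after your usual two hours and measure GLP-1. Use secretion as the endpoint, because whole-cell cAMP does not always track release.

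5. Look over the raw concentrations as you would for any assay, confirming clear stimulation above basal in both groups. Check the empty-vector cells for a galanin response, since native receptors may contribute.

6. Calculate the galanin effect as 100 × (release with stimulus and galanin / release with stimulus only − 1). Do this separately for vehicle and toxin, then compare the two across independent experiments.

If the negative value moves toward zero after toxin treatment, the result supports Gi/o involvement. If it stays the same while somatostatin's inhibition is relieved, that argues against Gi/o. If neither inhibition is relieved, troubleshoot the pretreatment before drawing a conclusion. You can order the kits for the experiment as planned.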